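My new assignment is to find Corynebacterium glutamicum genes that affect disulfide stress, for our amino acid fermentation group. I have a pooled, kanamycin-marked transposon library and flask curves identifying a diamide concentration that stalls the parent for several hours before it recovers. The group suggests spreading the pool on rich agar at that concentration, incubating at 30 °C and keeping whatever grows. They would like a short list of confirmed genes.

The decision that matters most is the agar dose, and the flask curves cannot settle it. Diamide is consumed by reaction with thiols, so a culture may recover simply by exhausting it. A lone cell on agar probably keeps receiving more by diffusion. For heat-shocked Bacillus subtilis, a useful plate dose can be about a tenth of the broth dose, with half that admitting satellites and double preventing colonies. I cannot assume that ratio for Corynebacterium, so I will check it.

1. I will pour fresh plates at 0, 0.025, 0.05, 0.1, 0.15 and 0.2 times the flask dose, adding diamide to cooled agar and keeping it dark.
2. The pilot will share the screen's medium, kanamycin, pretreatment and inoculum, since each could move the window.
3. I will choose the dose giving discrete colonies without satellites at about 40 hours, checking on the controls that this timing suits the species. If only controls grow, I will go lower. Prolonged waiting invites spontaneous mutants.
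4. From antibiotic-only counts, I will calculate cells screened as CFU/mL × mL per plate × number of plates. Siblings make that a ceiling on independent insertions. The pilot's yield will tell me how many plates to pour.
5. I will pick onto kanamycin agar without diamide at roughly 16, 24 and 40 hours.
6. Every pick needs a broth retest, as most may resemble the parent. I will add 10 µL of density-matched overnight culture to 200 µL of medium at a dose that delays the parent in wells, and time growth to OD600 0.5 over 30 hours.
7. With at least three parental wells per plate, I will keep mutants over one standard deviation faster than the parental mean and rank them by mutant time divided by parental time.
8. I will map insertions and test clean deletions at several doses.

Tolerance of other oxidants and fermentation performance will need their own tests.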